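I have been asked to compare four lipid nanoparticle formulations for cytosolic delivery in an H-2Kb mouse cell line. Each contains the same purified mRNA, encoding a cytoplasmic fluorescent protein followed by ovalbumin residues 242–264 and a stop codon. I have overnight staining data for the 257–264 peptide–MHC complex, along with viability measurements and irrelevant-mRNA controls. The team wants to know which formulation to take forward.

The reading frame ends exactly where the epitope ends, which makes me pause. When a protein fusion like that is added to medium, its finished C-terminus can load surface MHC-I and imitate delivery. For such a protein, I would add about 13–16 native downstream residues to force processing inside the cell.

Here, though, the particles contain mRNA. There is no epitope in the dose, and none exists until a cytosolic ribosome translates the message. Presentation therefore already depends on the event I want to measure. I can keep the construct and use the data I have.

I will gate on live single cells, subtract the matching irrelevant-mRNA background, and compare the positive fraction and median staining at equal RNA doses. I will use doses below saturation and check agreement among replicates. The formulation giving the strongest presentation with acceptable viability goes forward. I will describe the outcome as relative functional mRNA delivery, since the signal includes translation and antigen processing as well as entry.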